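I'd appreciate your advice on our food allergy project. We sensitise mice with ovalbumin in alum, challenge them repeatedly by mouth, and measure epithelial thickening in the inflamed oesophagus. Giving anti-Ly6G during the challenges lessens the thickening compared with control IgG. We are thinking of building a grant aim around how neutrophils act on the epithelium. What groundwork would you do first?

Make sure the aim concerns the right cell. Allergic oesophageal tissue attracts eosinophils, and anti-Ly6G may be removing some of them. That can happen in allergic lungs, although I cannot say how much it applies to your tissue.

Begin by staining oesophageal eosinophils from challenged, undepleted mice for Ly6G against a fluorescence-minus-one control.

The deciding measurement is whether their numbers drop with treatment. Identify them by CD11b, Siglec-F and high side scatter, and inspect cytospins. Keep Ly6G out of every gate, as treatment masks it and excluding positive cells hides susceptible eosinophils. Using absolute counts, work out 100 × (1 − treated / isotype) for eosinophils, neutrophils and CD4 T cells.

Should eosinophils hold steady, go ahead with your aim. Should they decline, run anti-CCR3 beside its matched isotype, making sure neutrophils survive and eosinophils fall at least as far. Persistent thickening would favour your hypothesis. Reduced thickening would leave it open until you test anti-Ly6G in animals without eosinophils. Meanwhile, describe your preliminary finding as an effect of the antibody.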